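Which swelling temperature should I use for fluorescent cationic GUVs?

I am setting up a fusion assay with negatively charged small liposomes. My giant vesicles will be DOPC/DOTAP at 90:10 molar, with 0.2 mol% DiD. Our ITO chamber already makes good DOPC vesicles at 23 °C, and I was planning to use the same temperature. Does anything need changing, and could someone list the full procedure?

Keep the chamber at 23 °C and begin with your working DOPC program.

The fusogenic vesicles that need refrigeration are made from equimolar DOPE/DOTAP with about 5 mol% aromatic dye. In that mixture, the label promotes nonlamellar connections from around room temperature upward, probably preventing the layers from peeling apart. Your main lipid is DOPC, which strongly favors bilayers, and your DiD is only a trace. With no DOPE-rich, heavily labeled film, the ordinary rule of swelling above the chain-melting temperature applies. Both of your lipids are fluid on the bench.

1. Clean the ITO slides. Nitrogen plasma is a suitable treatment if you have it.
2. Spread about 15 µL of the mixture at roughly 1 mg/mL in chloroform, aiming for a thin, even film.
3. Remove the solvent under vacuum for 15 minutes, or longer if that is your routine.
4. Close the chamber around a 1 mm spacer and fill it with 150 mM sucrose, avoiding bubbles.
5. Apply your normal AC amplitude and frequency at room temperature for the usual time, typically two to three hours.
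6. Meanwhile, cover the observation glass with 1 mg/mL avidin for 10 minutes, then rinse. Cationic membranes tend to stick to bare glass and can burst there.
7. Transfer the vesicles gently into glucose of the same osmolality. Give them half an hour to sink, then count the settled ones with a single clean outline.

If the harvest is sparse, check film thickness and electrical contact, then try a modestly higher amplitude while recording both diameter and yield. The best field depends on your chamber, so a plain DOPC preparation makes a useful reference. Chilling offers no expected benefit for this recipe. Revisit the temperature if you later switch to a DOPE-rich formulation with several mole percent of label.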